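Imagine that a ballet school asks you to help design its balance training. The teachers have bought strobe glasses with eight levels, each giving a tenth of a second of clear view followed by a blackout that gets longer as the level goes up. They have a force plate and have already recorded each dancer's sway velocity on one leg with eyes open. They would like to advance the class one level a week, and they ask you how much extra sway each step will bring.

Before you answer, do two divisions. Blackout time divided by the whole cycle tells you how much vision is lost. One divided by the cycle, in seconds, tells you the flicker rate. A 0.1-second blackout gives 50% at five flashes a second. A 0.9-second blackout gives 90% at just one. So that button changes two things, and you cannot assume that week eight will be harder than week one.

In healthy adults standing on one leg on a hard floor, sway has largely stopped climbing once about half the view is gone. With chronically unstable ankles, the quick flicker might even be worse, although the evidence there is slim. Trained dancers could differ, and pirouettes certainly could.

So measure it. Try several levels, plus eyes open and eyes closed, balancing the order across dancers. Subtract baseline velocity, divide by baseline and multiply by 100. Compare the levels as separate categories, looking at injured dancers separately, and build the schedule only from steps that really increase sway.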